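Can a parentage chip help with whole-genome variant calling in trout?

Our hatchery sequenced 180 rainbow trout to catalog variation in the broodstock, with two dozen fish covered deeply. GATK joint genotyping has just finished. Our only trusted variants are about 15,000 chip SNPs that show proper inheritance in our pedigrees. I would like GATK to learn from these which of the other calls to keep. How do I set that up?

Start by throwing out the chip sites that look bad in your own sequencing. Subset the raw VCF to those positions and reject records with QD < 2, FS > 60, MQ < 40 or SOR > 3, adjusting if your distributions warrant it. Count how many are left.

Correct inheritance on a chip does not guarantee clean read alignment, particularly in a duplicated salmonid genome. With the whole list, GATK would learn that messy sites are trustworthy. It would also relax its score threshold to recover 99.9% of them, bringing many likely errors along.

Pass the reduced list to VariantRecalibrator as both training and truth, using prior=13. Score the original, unfiltered VCF and begin at 99.9% sensitivity.

This advice rests on thin evidence from plants, so verify it in your fish. Compare it with full-list recalibration and simple hard filters, ignoring SNPs that all three retain. Use complete, hard-filtered, nonsingleton calls from the deep samples as a yardstick, without the heterozygosity cap used for inbred lines. Fuzzier PCA groups or quicker linkage disequilibrium decay suggest tightening the tranche.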